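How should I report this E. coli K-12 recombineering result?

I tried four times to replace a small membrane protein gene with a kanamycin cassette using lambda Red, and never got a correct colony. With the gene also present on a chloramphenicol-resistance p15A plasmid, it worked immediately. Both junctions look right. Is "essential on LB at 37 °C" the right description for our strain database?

For now, enter "deletion recovered only with a second copy", with your counts. Recombinants must survive Red expression, electroporation and immediate selection. The plasmid might help there without being necessary for everyday growth.

Use the strain you just made to see whether that copy can go. Check that no intact chromosomal copy remains, because correct junctions don't exclude a duplication. Then transform separate aliquots with equal amounts of an empty p15A plasmid carrying a third marker and the same plasmid carrying your gene. Select only the newcomer on LB at 37 °C, giving slow colonies time. Restreak both sets equally so the incompatible plasmids segregate, and look for chloramphenicol sensitivity. Confirm candidate nulls by PCR and Southern blot, and compare verified exchanges per microgram.

If the empty plasmid takes over about as easily, the gene is dispensable there, and you've got your knockout after all. If only the gene-carrying one does, "essential" is well supported. Very scarce nulls warrant sequencing for suppressors. If neither takes over, try regulated depletion.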